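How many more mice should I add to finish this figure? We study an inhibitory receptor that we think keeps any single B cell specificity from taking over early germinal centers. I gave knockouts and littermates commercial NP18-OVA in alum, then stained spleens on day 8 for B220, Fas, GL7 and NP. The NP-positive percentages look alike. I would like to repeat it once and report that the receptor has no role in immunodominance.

Change the antigen before adding mice. NP18 gives hapten-specific cells such an avidity advantage that OVA binders barely appear. Your controls are already near maximum dominance, so a real increase could be invisible. You need a response in which both specificities coexist.

1. Combine NP-OSu (100 mM in DMSO) with OVA (10 mg/mL in carbonate buffer, pH 8) at about 1:1, 5:1 and 10:1 molar ratios. Leave overnight at room temperature, clear the precipitate and dialyze into PBS.

2. Calculate NP per OVA as (A430/4230)/(A280/30590). Around 3 should favor OVA binders, and around 9 should favor NP binders.

3. Try every batch in wild-type animals, using 100 µg intraperitoneally, mixed 1:1 with alum. Pick two conjugates with opposite winners and a clearly measurable runner-up on day 8. This step matters most, since the calculated density is only nominal.

4. Immunize both genotypes with each conjugate. On day 8, make fresh tetramers from OVA bearing about one biotin per molecule and streptavidin-PE, at a 4.1:1 molar ratio for two hours on ice. Stain parallel tubes with tetramer and NP-PE, gating live B220+ Fas+ GL7+ cells.

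5. Compare per-mouse ratios between genotypes: OVA/NP for the lighter conjugate and NP/OVA for the heavier. Show both frequencies, their sum and total germinal center size too.

If your hypothesis holds, both ratios should rise in knockouts. If the same specificity gains under both conjugates, suspect the repertoire or something particular to that antigen. Also check naive precursor frequencies, serum IgG1 to both targets and, by ELISA, that coupling has left OVA epitopes accessible.

Follow up with B cell-specific deletion, which may reproduce an effect only partly. A negative mixed chimera would not settle it, because that measures competition between genotypes. Support for this approach is limited to one gene at day 8, and the ratio may reflect events before germinal center entry, so later selection needs its own experiment.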